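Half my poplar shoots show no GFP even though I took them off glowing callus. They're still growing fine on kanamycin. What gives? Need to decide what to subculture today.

Subculture the GFP-positive shoots today, and keep the best dark ones separately on fresh kanamycin until you've tested them. My best bet is that many are escapes or chimeras. Glowing callus is usually a mixture, and transformed cells can shelter untransformed neighbours, so shoot growth on kanamycin is weak evidence in poplar.

There are three explanations worth considering, likeliest first:

1. The shoots are escapes or chimeras. Escapes usually bleach or fail to root on kanamycin once separated from the callus, and can then be discarded. Chimeras show patchy GFP, and you can rescue a valuable one by regenerating from a glowing leaf piece under selection.
2. GFP is present but masked. Chlorophyll can hide a signal that was obvious in pale callus. Look at the youngest leaves, cut stem ends and especially roots beside a wild-type control, using a band-pass filter if you have one.
3. The shoots are transgenic, but GFP is silenced, weakly expressed or missing from a truncated T-DNA. These will root on kanamycin but have dark roots. Drop them if you need the fluorescence.

When you transfer today, trim off all the basal callus and check the fresh cut for GFP. Put shoots that are 1 to 2 cm or taller on rooting medium with your usual kanamycin level, typically 25 to 50 mg/L, plus your antibiotic against Agrobacterium. Give smaller ones another passage on selective elongation medium. Include a few wild-type shoots, because if those root, your selection is too weak.

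In two to three weeks, keep the ones with glowing roots and even expression. For any dark ones you still care about, run PCR on a new leaf for GFP and nptII, with a vir gene check for lingering Agrobacterium.

Label each shoot by its source callus, since siblings may be the same event. If you already have enough independent bright lines, usually 10 to 15, you can simply discard the dark ones now.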